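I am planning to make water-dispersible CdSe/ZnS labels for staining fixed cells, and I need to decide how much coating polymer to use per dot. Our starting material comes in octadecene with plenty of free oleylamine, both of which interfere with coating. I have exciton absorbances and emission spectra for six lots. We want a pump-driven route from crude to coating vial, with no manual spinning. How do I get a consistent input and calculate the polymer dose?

Most people would add ethanol in line, try to trap the precipitate, and dose polymer from the crude's absorbance. However, ethanol-formed aggregates do not cling to a bead bed by themselves. An unknown share would reach the waste, making your polymer-to-dot ratio wrong.

Secure the capture first by loading with methanol. Since it does not dissolve the crude, the dot-bearing oil can settle as a film on water-repellent beads.

1. Confirm this for each lot by shaking a sample with methanol and beads. UV illumination should reveal a luminous coating, without drifting flocs or oil drops.
2. Prepare a 24 mL bed of 70–110 μm nonporous glass, silanized with octadecyl groups.
3. Determine VE, the volume that carries out 99.5% of an injected dye's integrated signal.
4. Run in methanol, then co-feed 2 mL of crude with methanol at no more than 10 mL/min. Leave a quarter of the bed free of fluorescence, lowering the load if necessary.
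5. Extract the film with about 2 VE of methanol.
6. Finish washing with about 0.5 VE of ethanol. It removes impurities more effectively, but use less if it starts carrying dots away.
7. Collect the emitting fraction in hexane.

Now multiply the first-exciton absorbance, corrected for dilution, by the volume for both eluate and feed. Their ratio gives recovery, which is typically around four fifths. Base the dose on the eluate itself. Moles of dots equal its corrected absorbance times its volume in liters, divided by the product of the molar extinction coefficient and path length. Multiply by the polymer-to-dot ratio in your coating protocol.

Before coating, measure quantum yield and determine leftover octadecene and oleylamine by gas chromatography. Even a good run leaves a few percent of the original amounts, and a cycle replaces only about one precipitation. Performance across formulations is poorly established, so coat a small portion first to see whether that is clean enough.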